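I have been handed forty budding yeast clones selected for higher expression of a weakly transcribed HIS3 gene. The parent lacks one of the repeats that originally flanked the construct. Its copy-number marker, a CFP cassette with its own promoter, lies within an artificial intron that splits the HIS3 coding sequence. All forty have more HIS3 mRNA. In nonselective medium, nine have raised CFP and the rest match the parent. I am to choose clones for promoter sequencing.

Can I trust parental CFP to mean one working copy? That reading fails when a marker sits beside the selected gene. Duplications keep forming after a repeat is removed, and one that ends between gene and marker gains the whole benefit without any extra fluorescence. With that layout I would need qPCR on the gene itself.

Here, though, CFP is between the two halves of the coding sequence. Any duplicated stretch that contains a complete HIS3 also contains CFP. A duplication that stopped short of the marker would copy only a fragment of the gene, which would supply no extra enzyme. Selection for more working copies therefore carries the marker along, and the usual reading holds.

I will record the nine bright clones as likely amplifications and the other thirty-one as single copy, without adding a separate dosage assay. Those thirty-one go for promoter sequencing today, with the parent for comparison. Any variants can then be rebuilt in the parent as usual, and clones with an unchanged promoter will need a search for other regulatory changes.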